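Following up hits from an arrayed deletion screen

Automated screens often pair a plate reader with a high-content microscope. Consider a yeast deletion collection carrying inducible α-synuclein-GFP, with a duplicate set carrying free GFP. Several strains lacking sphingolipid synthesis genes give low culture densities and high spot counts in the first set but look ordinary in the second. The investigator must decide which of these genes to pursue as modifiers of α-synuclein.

Retest every hit with an inert GFP anchored to the plasma membrane. Faulty sphingolipid synthesis can send this normally harmless protein into spots as readily as α-synuclein, and can make it inhibit growth. Free GFP escapes the defect, so the duplicate plates cannot distinguish specific modifiers from strains that mishandle membrane-targeted proteins generally.

The control is made by ending GFP with the final nine residues of Ras2 or Ste18, which direct lipidation. Express it from the screening vector and promoter. Verify in the parental strain that it outlines the cell, is harmless and roughly matches α-synuclein in abundance.

Image the plates after about six hours of induction. For growth, calculate a ratio for each construct, R = mutant growth / parental growth, using readings taken before the cultures saturate. A hit remains a candidate for specific toxicity only to the extent that R is lower for α-synuclein than for anchored GFP.

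Rank spot counts separately, because a strain may mislocalize both proteins while suffering much more from one. Classify any shared response as a general membrane-handling defect.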